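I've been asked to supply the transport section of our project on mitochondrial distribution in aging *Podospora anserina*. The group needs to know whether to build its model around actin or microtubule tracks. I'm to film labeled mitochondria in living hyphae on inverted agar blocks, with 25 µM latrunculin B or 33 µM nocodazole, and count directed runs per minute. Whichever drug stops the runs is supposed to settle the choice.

Each run count will come from a hypha sitting at some depth, with whatever tracks the drug has left it. Unchanged counts could therefore just reflect surviving tracks. That is a real risk for nocodazole here: bundles are still present at 175 µM, and at 350 µM they quickly fade to almost nothing. Nobody should treat those uncounted images as a threshold, especially as labs get differing results.

So I'll image β-tubulin-GFP on my own blocks at 30, 100, 175 and 350 µM, checking upper and lower hyphae initially and at 15 to 30 minutes. Controls get identical DMSO and must keep both bundles and runs. Should I need 350 µM, I'll look for precipitate and test recovery after washout, since I can't assume that dose is harmless.

Latrunculin needn't rise in parallel. At 25 µM it rapidly clears trichogyne actin, though I'll confirm that in each of my hyphae with an actin reporter.

I'll tally the exclusions and base my recommendation solely on cells in which the targeted filaments have disappeared.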